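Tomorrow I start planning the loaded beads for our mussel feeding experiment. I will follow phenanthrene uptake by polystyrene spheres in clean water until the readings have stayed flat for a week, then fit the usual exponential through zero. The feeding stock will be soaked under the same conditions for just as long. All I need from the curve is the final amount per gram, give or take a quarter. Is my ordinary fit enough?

I would worry if I were after a rate. A fast early rise followed by slower uptake makes that fit blend two timescales, inflating k and sometimes reversing comparisons. But I only need the equilibrium loading, and my curve will have a long plateau. In that case the ordinary fit gives a partition coefficient, and hence a loading, within roughly 10% of what a model with an explicit early transient gives. That is well inside my margin, whatever causes the rise. I'll fit q = qe[1 − exp(−kt)] and calculate the dose from qe.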